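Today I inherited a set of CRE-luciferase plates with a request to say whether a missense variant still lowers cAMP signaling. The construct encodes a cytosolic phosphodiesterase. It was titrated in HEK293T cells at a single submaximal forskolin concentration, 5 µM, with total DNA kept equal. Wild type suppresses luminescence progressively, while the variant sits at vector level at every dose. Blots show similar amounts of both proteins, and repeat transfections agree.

My first question is whether this flat line could contain two opposite effects. That would be a concern with a GPCR, which can drive Gs and Gi together so that they balance at one forskolin concentration. In that case I would vary the background and take out each pathway separately.

But this construct is an enzyme that hydrolyzes cAMP. It doesn't activate G proteins, so adding more of it does not recruit a stimulatory arm alongside an inhibitory one. I have no reason to order knockout cells or add pertussis toxin. Submaximal forskolin supplies cAMP for it to remove, and wild type shows that removal is visible under these conditions.

I'll analyze the plates as they stand. For each transfection, I'll divide construct luminescence by matched vector luminescence, then plot both titrations with confidence intervals. The blots make poor expression an unlikely explanation for the difference.

My report will say that the variant has lost detectable suppression of the reporter at expression comparable to wild type. Any residual activity is below what this assay resolves.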